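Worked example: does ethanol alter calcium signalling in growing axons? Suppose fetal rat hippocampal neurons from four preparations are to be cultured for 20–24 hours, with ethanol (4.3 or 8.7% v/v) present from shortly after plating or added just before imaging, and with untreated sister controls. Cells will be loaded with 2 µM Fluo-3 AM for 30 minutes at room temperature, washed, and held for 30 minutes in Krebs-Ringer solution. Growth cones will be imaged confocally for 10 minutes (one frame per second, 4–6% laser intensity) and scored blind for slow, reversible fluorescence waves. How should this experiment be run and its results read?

First ask whether the neurons will be healthy enough for waves to reflect signalling. The Fluo-3 loading and brief, low-power imaging are routine and shared with controls, so they are unlikely to be a problem. The ethanol is another matter. At a density of 0.789 g/mL, 4.3% v/v is about 740 mM and 8.7% is about 1.5 M. A blood alcohol level of 0.08% is only 17 mM, and around 100 mM can be fatal.

A day at these concentrations should kill many neurons and stunt outgrowth in survivors, with few if any usable growth cones at the higher dose. Acute addition is also likely to disturb membranes, collapse growth cones and cause sustained calcium rises or dye loss. Fewer waves could simply mean dying cells, and any normal-looking survivors would be a selected minority. Blind scoring and sister controls cannot correct injury confined to the treated groups.

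Check whether 43 and 87 mM were intended, which are about 0.25 and 0.5% v/v. Use that range, limit evaporation, and maintain ethanol through loading and imaging in the chronic groups to avoid withdrawal. Confirm viability and growth cone morphology, then compare wave frequency and the fraction of active growth cones, treating the four preparations as the replicates.

As written, the experiment would mainly measure ethanol toxicity. Lower the doses roughly 17-fold before reading any change in waves as altered calcium signalling.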